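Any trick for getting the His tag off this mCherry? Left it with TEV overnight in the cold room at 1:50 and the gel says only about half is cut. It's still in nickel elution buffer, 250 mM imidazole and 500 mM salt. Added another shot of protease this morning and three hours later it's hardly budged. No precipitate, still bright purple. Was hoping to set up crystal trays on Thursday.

Get it out of the elution buffer, since high imidazole and salt both slow TEV. Desalt or dialyse into 25 mM Tris pH 8, 150 mM NaCl and 0.5 mM TCEP, add fresh protease at 1:20 by mass and leave it overnight at room temperature, which mCherry tolerates well.

Run a gel after three hours, ideally alongside another TEV substrate you know cuts. If yours is still stuck:

- If the control also fails, the protease is tired, so use another batch.
- If the control cuts, your site is probably partly hidden, either against the barrel or in soluble aggregates. Try a few hours at 30 °C, and add a short linker in any future construct.

Boiling mCherry in sample buffer breaks some of it at the chromophore, so include an uncut lane to avoid mistaking those fragments for TEV products.

You don't need complete cleavage for Thursday. Add imidazole to 20 mM and pass the digest back over nickel, which holds uncut protein and His-tagged TEV. Collect the purple flow-through, run size exclusion by Wednesday and concentrate to about 10 to 20 mg/ml. If you're short of material, set trays with the tagged protein too, as fluorescent proteins often crystallise with the tag on.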